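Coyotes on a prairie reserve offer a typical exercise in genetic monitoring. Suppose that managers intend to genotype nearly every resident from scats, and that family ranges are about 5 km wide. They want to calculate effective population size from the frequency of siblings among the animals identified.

Oversampled families bias this estimate downward, so remove close kin, but only within about one home range. Broader removal backfires in densely sampled wolves, where widening from 10 to 25 km reduces estimates by roughly 40%. For coyotes, treat distance as potentially important.

Estimate after pruning at 5 and 12 km, and after repeatedly thinning the 5 km dataset at random to match the smaller one. Similar drops call for more animals or markers. If random thinning costs less, or neither lowers the estimate, adopt the 5 km result.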